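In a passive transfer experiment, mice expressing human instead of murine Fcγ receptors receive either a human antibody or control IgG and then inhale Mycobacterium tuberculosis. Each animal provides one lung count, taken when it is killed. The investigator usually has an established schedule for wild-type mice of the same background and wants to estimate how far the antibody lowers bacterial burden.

Let C be the mean control burden and L the detection limit, both in log10 CFU. An antibody with true effect d brings the burden to C − d. Since plating cannot resolve values below L, the visible reduction is at most C − L. The harvest must therefore fall when C − L comfortably exceeds d.

C depends on genotype as well as time. Untreated humanized mice can lag behind C57BL/6 mice at two weeks and draw level around four, so borrowing the wild-type date may shrink this margin.

Waiting restores the margin, but injected IgG is gradually cleared, and anti-human antibodies emerge at about four to five weeks. Together these constraints suggest harvesting near day 21 with a midway top-up, for instance 50 μg intraperitoneally on both day −1 and day 10.

With n mice per group, the estimated difference has standard error SD × √(2/n). For 80% power at two-sided 5% significance, d must span 2.8 standard errors, giving n ≈ 16 × (SD/d)², using the humanized strain's SD.

This argument identifies a window without proving a best day. Evidence for the lag is narrow, so check it locally by plating untreated mice of both strains at two, three and four weeks.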